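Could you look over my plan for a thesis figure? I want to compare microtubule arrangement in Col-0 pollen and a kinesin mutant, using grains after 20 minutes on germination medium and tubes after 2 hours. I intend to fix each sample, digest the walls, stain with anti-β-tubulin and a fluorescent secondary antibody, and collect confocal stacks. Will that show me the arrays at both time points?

Yes. The difficulty with Arabidopsis pollen arises in live imaging, where fluorescent tubulin fusions tend to look diffuse in grains. Experience with those reporters varies among labs, so they need checking locally. Your samples will be fixed, however, and the antibody detects their own untagged tubulin. It shows filaments in both grains and tubes, so you have no need for a reporter line. Process the genotypes in parallel, include your usual secondary-only control, and keep the confocal settings identical. Go ahead with the staining as planned.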